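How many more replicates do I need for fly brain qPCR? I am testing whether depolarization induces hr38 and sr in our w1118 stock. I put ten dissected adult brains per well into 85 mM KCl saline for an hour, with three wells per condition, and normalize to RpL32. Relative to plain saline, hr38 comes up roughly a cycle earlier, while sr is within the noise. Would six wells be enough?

Spend the next batch of brains on a 90-minute incubation before you double the wells. Your numbers are about what an hour of KCl should give. The cycle shift equals log2(fold change), so a doubling of hr38 moves it one cycle, and the smaller rise in sr easily disappears into scatter. More replicates would only measure that weak response more precisely.

One hour is appropriate after optogenetic or thermogenetic stimulation. For unknown reasons, the transcripts accumulate later with potassium, even though it depolarizes neurons promptly. At 60 minutes, most of what has risen is stress-related.

Keep your 85 mM KCl, making sure that the added KCl replaces an equal molar amount of NaCl. Leave the brains in it throughout, and lyse as soon as the 90 minutes are up. Extend the saline control to match, and include freshly dissected brains to reveal incubation stress. Judge success mainly by hr38.

This timing has not been mapped thoroughly. If you can, run 60, 90 and 120 minutes with a heat-shock gene alongside, and adopt the earliest point where the markers are convincing and stress no longer dominates.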